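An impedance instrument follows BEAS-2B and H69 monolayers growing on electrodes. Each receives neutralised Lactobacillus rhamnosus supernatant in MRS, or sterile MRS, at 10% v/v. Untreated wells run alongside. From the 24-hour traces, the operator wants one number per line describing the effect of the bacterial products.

Both lines receive 10% MRS, although about 3% can halve BEAS-2B's MTT signal and H69 tolerates roughly tenfold more. Impedance limits need their own measurement.

Relative to untreated cells, let broth leave a fraction B and bacterial products a further fraction P. Supernatant gives S = B × P, so P = S/B. An error e in S becomes e/B, which balloons as broth destroys the control.

Therefore, titrate pH-matched MRS on each line, halving from 4% to 0.0625%, and compare S/B only where B stays around 0.9 or higher in both.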